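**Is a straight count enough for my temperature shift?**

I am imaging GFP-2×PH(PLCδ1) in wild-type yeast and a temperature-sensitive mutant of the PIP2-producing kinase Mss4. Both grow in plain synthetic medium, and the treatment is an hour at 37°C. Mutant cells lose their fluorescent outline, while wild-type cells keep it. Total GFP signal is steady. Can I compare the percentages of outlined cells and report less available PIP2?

**Best answer**

This probe grips PIP2 tightly, so it can remain on the membrane when a compound competes for the same lipid. That is why testing a PIP2 binder may require lowering the lipid partway beforehand. Your medium contains no added binder, however. The shift stops synthesis, and the probe leaves as its ligand turns over. Go ahead and count outlined cells in both strains, before and after warming, across independent cultures. Loss confined to the warmed mutant supports reduced available PIP2 at the plasma membrane.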